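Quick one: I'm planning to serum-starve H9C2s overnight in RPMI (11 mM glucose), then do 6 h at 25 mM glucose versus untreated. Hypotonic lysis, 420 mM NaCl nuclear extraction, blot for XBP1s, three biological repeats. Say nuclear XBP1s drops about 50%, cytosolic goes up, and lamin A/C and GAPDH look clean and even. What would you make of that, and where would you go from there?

Our blot reports how much XBP1s is extracted into each fraction. Less splicing or faster degradation would tend to lower both, so opposite changes point to redistribution. If nothing had moved in the cells, we would need nuclei to leak selectively in the treated samples. Lamin can't exclude leakage of a soluble protein, but a repeated twofold loss with parallel handling is unlikely.

Could osmolarity do it? We're adding 14 mOsm to roughly 290, about 5%, and cells regulate their volume well within six hours. Typical hyperosmotic treatments add 100 mOsm or more, so this is an unlikely way to halve nuclear XBP1s.

We'd read the result as high glucose shifting XBP1s from nucleus to cytosol, relative to 11 mM. Next we'd confirm the shift by immunofluorescence, with 14 mM mannitol as an inexpensive companion, and check whole-cell XBP1s and Xbp1 splicing, expecting little change. A fall in a target such as Dnajb9 would show that the shift matters functionally. Leptomycin B would then help with mechanism, since restored nuclear signal would suggest CRM1-dependent export, while no recovery would favour impaired import or cytosolic retention.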